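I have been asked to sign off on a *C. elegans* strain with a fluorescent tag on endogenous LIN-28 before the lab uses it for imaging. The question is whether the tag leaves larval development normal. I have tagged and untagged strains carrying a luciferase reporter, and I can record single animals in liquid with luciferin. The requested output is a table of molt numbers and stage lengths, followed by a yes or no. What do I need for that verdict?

These traces arise because a feeding larva takes in luciferin and glows, then dims when it stops feeding to molt. Normal development should give me four dips.

The trace I could misread has three dips and then a steep rise. I might dismiss it as a burst animal and pass the strain on the remaining wells, or conclude that the tag ends molting early. But in *lin-28; lin-46* double mutants in liquid, a rise replacing the fourth dip accompanies failed shedding of the pharyngeal cuticle. That link is established only for the double mutant's fourth molt, so for my strain I will write "suspected defective molt" and examine the heads.

First, I will run both strains on one plate and number molts by order within each trace, since the tag might lengthen stages.

Second, I will flag every unexplained rise. One that replaces a dip suggests failed shedding, while one after a completed fourth molt makes me consider vulval bursting. Position is only a clue, because a strain with impaired LIN-28 might stop after three molts.

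Third, I will stop the run after the rises and recover those very animals, labeled by well. Worms from our agar stocks would have neither the same culture history nor a trace to match.

Fourth, I will compare them with tagged animals that dipped normally on that plate, or with untagged wild type if there are none. Under differential interference contrast, I will score attached mouth cuticle, pharyngeal tearing and vulval rupture.

Finally, my table will separate completed from attempted molts and state the culture conditions. Three dips and a rise with confirmed shedding failure will go down as three completed molts and a defective fourth.

If the tagged animals give four clean dips with control timing and no unexplained rise, I will pass the strain for this assay. If rises replace dips, my signature waits for the microscopy.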